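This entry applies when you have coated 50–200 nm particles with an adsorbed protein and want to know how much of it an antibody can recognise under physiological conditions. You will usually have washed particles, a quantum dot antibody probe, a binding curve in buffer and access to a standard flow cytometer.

1. Titrate in both buffer and target-depleted 50% serum, reading unwashed, and compare plateaus. Expect only 5–20% of the buffer signal despite depletion, probably through screening by loose proteins. Few coatings have been tested, so measure yours.
2. Concentrate particles until scatter clears the blank, then fix that concentration. Single particles are too faint, so events must contain many.
3. Label serum-exposed, washed particles in buffer. Recovery shows that epitopes remain.
4. Read prelabelled, washed particles in serum. Retained signal excludes optical interference.
5. If both controls pass, report hindered binding, checking residual free target for competition.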